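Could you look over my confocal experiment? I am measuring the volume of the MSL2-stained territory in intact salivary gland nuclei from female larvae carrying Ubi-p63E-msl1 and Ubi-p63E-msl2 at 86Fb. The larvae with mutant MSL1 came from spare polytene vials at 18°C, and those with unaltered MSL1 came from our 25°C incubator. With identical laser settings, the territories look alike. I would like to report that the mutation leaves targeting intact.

Your mutants may have had more protein to work with. Although GAL4/UAS weakens in the cold, this Ubi-driven pair can accumulate to higher levels at 18°C, and a surplus could conceal weak targeting. Matching laser settings cannot correct that. Regrow both genotypes together at 25°C with equal transgene copies, and image them again. The size of the rise is not established, so also blot female glands of each genotype from both incubators. Divide the loading-normalized signal at 18°C by that at 25°C. Ratios consistently above one mean that the incubators produce different doses.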